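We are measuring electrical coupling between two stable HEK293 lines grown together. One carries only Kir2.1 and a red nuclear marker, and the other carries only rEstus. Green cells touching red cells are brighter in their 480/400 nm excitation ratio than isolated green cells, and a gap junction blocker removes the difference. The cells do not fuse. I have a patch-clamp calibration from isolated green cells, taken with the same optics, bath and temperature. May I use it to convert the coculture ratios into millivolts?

Yes, that calibration is appropriate. A curve can fail to transfer when Kir2.1 and an ASAP-type indicator are expressed in the same cell. The channel then reduces the optical response and pushes its midpoint positive, probably through contact with the voltage-sensing domain. In your culture, the two proteins are in separate lines. Gap junctions pass ions and small molecules, so the neighbors can hyperpolarize a green cell without putting their channels into its membrane.

Proceed in the ordinary way:

1. Subtract background at each excitation wavelength and calculate the 480/400 nm ratio over each green cell's membrane.
2. Fit the clamped cells' ratios against voltage with a Boltzmann function.
3. Invert that function to convert the coculture ratios, flagging values near either plateau, where small optical errors become large voltage errors.
4. Compare touching and isolated cells, with and without blocker, across independent cultures. Carry the calibration uncertainty into the estimates.

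A more negative potential in touching cells that disappears with the blocker can be read as evidence of electrical coupling.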